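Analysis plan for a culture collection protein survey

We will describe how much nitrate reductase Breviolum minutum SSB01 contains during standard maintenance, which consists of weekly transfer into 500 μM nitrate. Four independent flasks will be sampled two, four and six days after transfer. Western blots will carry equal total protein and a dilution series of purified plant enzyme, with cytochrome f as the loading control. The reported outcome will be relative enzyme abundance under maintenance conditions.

Cells will be harvested directly from the maintenance flasks. Such cultures give weak or absent nitrate reductase bands, which is a problem when they serve as positive controls or as evidence about assimilation. Our outcome is routine abundance itself, so a low signal is a valid result, and starving and refeeding would alter the quantity being measured. Blots on which the purified enzyme or cytochrome f fails will be investigated and repeated. On all others, we will quantify bands near 110 kDa and record blank lanes as below the detection limit.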